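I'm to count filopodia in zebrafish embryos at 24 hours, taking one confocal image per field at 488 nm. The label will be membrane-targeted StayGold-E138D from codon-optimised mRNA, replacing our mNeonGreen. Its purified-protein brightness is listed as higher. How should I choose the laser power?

Bleaching is the obvious worry, but it hardly matters with one exposure per field.

More troubling is that my only number describes different material from my specimen. Such numbers carry their original conditions along, and make the new case seem like the old. Microbiologists who judge soft agar by the cloudiness of broth can badly undercount bacteria, possibly in part because hazy agar hides them.

My borrowed standard is pure, working protein, which an embryo must first make and maintain. Trusting it, I'd underexpose and miss thin filopodia.

In these embryos E138D is about half as bright as mNeonGreen, for unknown reasons. Its strength is slow bleaching, so I'll start at double power. I'll co-inject each green mRNA with equally tagged mScarlet3, about 40 pg each, and image about 20 embryos per construct at identical settings. Then I'll divide our usual power by E138D's background-subtracted green/red ratio relative to mNeonGreen's.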